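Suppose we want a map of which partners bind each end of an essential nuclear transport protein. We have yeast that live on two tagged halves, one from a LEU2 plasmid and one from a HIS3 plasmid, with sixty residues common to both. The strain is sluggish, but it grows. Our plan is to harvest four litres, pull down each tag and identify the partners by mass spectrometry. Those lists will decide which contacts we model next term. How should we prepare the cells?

A living cell tells you that the essential job is being done, but it does not tell you which molecule is doing it. Those sixty shared residues mean shared DNA, through which recombination can rebuild the whole gene. That cell can drop a plasmid and outgrow its neighbours. Give it one night in rich broth and you may have full-length protein in your lysate.

Now think about your map. Pull on one end of an intact protein and you bring down the partners of both ends. You would assign contacts to the wrong half and spend next term modelling them.

So leave leucine and histidine out of everything: the plate, the starter, the preculture and all four litres. This probably works by removing recombinants that lose a marker. Measure the doubling time, multiply it by log2(target OD/starting OD), and allow that long. Treat your doubly marked full-length control identically.

Before mass spectrometry, blot for both halves beside that control, and discard any batch with intact protein. Selection is no guarantee, and reversion rates are not well established, so check yours.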